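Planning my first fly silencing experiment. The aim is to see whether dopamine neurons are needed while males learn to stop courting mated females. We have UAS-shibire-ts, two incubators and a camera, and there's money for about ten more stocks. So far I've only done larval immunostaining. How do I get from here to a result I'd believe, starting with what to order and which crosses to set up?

Drive shibire-ts with TH-GAL4 and warm the males only during training, but get wild-type learning working first. Allow about three months.

1. Order TH-GAL4, Canton-S and your stocks' background strain from Bloomington. Add R58E02-GAL4 for the PAM dopamine neurons TH largely misses, and nSyb-GAL4 to confirm your shibire paralyses flies when warm.
2. Cross shibire virgins to each driver's males, and each parent to the background strain as controls. Rear at 18 to 22°C. Test males need pigmented eyes, since white-eyed males court poorly.
3. Isolate males at eclosion for five to seven days. Mate Canton-S females the day before use.
4. Practise with Canton-S. Give each male an hour with a mated female, or alone as a sham, rest him 30 minutes, then film ten minutes with a fresh mated female.
5. Run all genotypes, trained and sham, at 31 to 32°C and at 22°C, prewarming the hot group for 15 minutes. Rest and test everyone at 22°C. Keep chambers humid and measure the temperature inside.
6. Score time spent courting blind, with 20 to 30 males per group across three days.

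I'd believe it if only heated driver-plus-shibire males lose suppression relative to their shams. Film training too, because a male that barely courts gets no rejection to learn from.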